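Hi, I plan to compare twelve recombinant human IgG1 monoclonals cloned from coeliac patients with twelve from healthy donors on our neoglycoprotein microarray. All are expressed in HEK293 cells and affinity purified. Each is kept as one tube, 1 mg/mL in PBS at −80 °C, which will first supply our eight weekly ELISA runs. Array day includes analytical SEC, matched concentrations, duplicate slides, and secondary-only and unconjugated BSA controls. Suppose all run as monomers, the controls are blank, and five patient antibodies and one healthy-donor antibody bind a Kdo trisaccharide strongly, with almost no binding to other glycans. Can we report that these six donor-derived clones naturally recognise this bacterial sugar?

The claim requires that the binding belongs to the antibodies as their sequences encode them. Blank controls exclude recognition of BSA and binding by the secondary, while matched concentrations and duplicate slides deal with loading and spotting errors. Near silence on other glycans argues against general stickiness, and against linker recognition if the conjugates share a linker. HEK293 glycosylation is an unlikely source of such selectivity.

The hit rate is less comfortable. Six of 24 clones, apparently not selected on Kdo, share one strong specificity. Antibodies to bacterial sugars are common, so this is possible, but it also directs attention to the treatment that all the samples share.

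Affinity purification usually involves acid elution, which can alter IgG binding. Storage adds a further exposure, because each tube will have been thawed about nine times by array day. PBS is not inert on freezing: disodium phosphate crystallises, the remaining liquid can fall to around pH 4, and the antibody is concentrated with salt against ice surfaces, here without cryoprotectant. SEC excludes appreciable persistent aggregation, but a monomer with altered binding loops can elute normally, and a small altered fraction could give a bright signal on a multivalent spot.

Such damage would more usually cause broad reactivity, so the selectivity favours real recognition, and a handling-induced preference for Kdo is a conjecture. However, a Kdo trisaccharide presents closely spaced carboxylates and could be the array's best ligand for a newly exposed basic patch. The eighteen negative clones do not settle this, since susceptibility varies with sequence. Every planned measurement uses the same stressed material, so none tests the word "naturally".

The result would show that these six preparations bind the conjugate, but attributing that to the native clones carries an unresolved risk of a handling artefact. Before making that claim, the six should be expressed afresh, purified without acid elution and tested unfrozen beside the old stocks. Comparable binding in the fresh material would support it.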